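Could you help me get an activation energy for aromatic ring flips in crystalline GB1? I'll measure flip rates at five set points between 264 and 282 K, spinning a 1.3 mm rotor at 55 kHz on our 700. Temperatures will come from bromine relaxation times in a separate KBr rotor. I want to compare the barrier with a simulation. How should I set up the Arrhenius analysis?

Fit ln k against 1/T and multiply the slope by −R, but secure the temperature axis first. Under conditions like yours, KBr's T1 and shift thermometers can differ by about 10 K. T1 can also give a span half again as large as the shift's, even while tracking the set points. That alone would make your barrier about a third lower on the T1 scale.

Results vary between labs, so measure T1 and shift back to back at three equilibrated set points, at slow spinning and at 55 kHz. Anchor the shift at a known temperature without using T1, and repeat the first point to catch drift. If absolute temperatures and spans both agree well enough, keep your calibration.

Otherwise, recheck the referencing and fits, then run neat methanol with the same probe, set points, spinning and gas flow. Its hydroxyl–methyl separation Δ, in ppm, gives T = 409.0 − 36.54Δ − 21.85Δ² in kelvin. Start with the span methanol supports and disclose the disagreement. If no two thermometers agree, fit on every scale and report the range of barriers.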